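At a glance I'd have called every CD14-positive cell in a liver sample a monocyte or one of its kin, as one does in blood. But some are true T cells, which probably picked up the protein from other cells. Cell size and a T-cell marker reveal them. My note from this reading is that a familiar badge can have unexpected wearers, and it takes independent evidence to spot them.

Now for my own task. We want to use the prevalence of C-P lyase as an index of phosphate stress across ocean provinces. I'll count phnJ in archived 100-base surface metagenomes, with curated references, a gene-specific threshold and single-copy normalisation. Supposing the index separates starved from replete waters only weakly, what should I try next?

This index also trusts one badge across very different populations, so any other wearers will be added in. A phnJ hit is my CD14, and the T cells are probably fragments of proteins with other functions. The cytometrist loses the misnamed cells by excluding them, whereas I'd keep mine, as a raised baseline in replete water. I might then abandon a good index as insensitive.

However carefully the search is set up, phnJ can register about ten times as much as its obligate partner phnI, and can even trend against it. In severely phosphate-poor water the genes converge, so phnJ understates the contrast severalfold.

Before adding samples, then, I'll run phnI and phnM on the same reads, correcting for length and copy number. I'll tabulate taxonomy by gene and province, and recount using lineages present for every subunit. If that works, the three should agree in abundance and in their response to phosphate. Only then will I call the index pathway prevalence.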